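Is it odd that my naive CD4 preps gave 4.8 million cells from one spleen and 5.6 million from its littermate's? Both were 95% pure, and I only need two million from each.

No, that's normal. Both yields are in the usual range for naive CD4 cells from one mouse spleen, and a difference of about 15% is easily explained by spleen size, handling or counting error alone.

With 95% purity and more than twice the cells you need from each, go ahead and take your two million per mouse. The spares would make useful unstimulated or staining controls.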